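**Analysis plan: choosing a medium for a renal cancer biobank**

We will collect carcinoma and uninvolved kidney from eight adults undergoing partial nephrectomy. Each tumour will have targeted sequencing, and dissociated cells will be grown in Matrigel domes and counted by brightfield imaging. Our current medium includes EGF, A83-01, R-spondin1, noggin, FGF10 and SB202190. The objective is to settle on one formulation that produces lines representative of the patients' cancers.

Each supplement will be withdrawn singly from equally seeded tumour and normal cultures. The endpoint will be the day-14 count divided by that specimen's count with all supplements. We will favour omissions that spare tumours and suppress normal kidney, because maximising yield can reward contaminating epithelium, and genotype can misidentify requirements.

Our provisional formulation will retain EGF, which these cancers usually require, and exclude A83-01 and R-spondin1, which chiefly benefit normal cells. Since protection in mixed cultures is unquantified, we will monitor tumour mutant allele fractions over several passages in that formulation.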